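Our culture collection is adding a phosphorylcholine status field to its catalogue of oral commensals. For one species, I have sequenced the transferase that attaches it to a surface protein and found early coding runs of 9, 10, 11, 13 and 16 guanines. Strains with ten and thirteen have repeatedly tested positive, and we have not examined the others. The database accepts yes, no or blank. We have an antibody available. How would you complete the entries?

Enter a predicted yes for ten and thirteen wherever the rest of the gene matches your positive strains, since both lengths have demonstrated activity. Enter no for nine and eleven, which break the frame early. Leave sixteen blank, with a separate note that its frame is preserved.

It is tempting to continue the series from ten and thirteen to sixteen. Each step adds an amino acid, though, and tolerance of one addition does not guarantee tolerance of two. A single extra glycine can leave a transferase with no detectable product. We know this for only one enzyme, so it justifies testing sixteen without assuming the answer.

Grow several independent sixteen-base isolates, a known positive and a frameshifted strain, and confirm their run lengths from the same cultures. Use your antibody on blots of denatured samples, because nearby sugars can conceal its target on whole cells. Check that the recipient protein is expressed before believing any negative. Replace the blank with yes if the isolates are consistently positive, or no if they are consistently negative. If they disagree, inspect the other pathway genes.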